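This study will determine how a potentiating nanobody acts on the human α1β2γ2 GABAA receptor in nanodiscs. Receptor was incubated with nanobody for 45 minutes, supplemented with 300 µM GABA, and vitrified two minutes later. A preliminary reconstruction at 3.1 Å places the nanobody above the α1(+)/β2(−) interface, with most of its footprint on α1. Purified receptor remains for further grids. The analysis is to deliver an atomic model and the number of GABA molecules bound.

Occupancy will be predicted and assessed separately for each site. Because the nanobody preceded GABA, it may have driven an empty pocket into the closed, agonist-bound conformation and prevented later entry. Neither excess GABA nor a distant footprint justifies building two ligands by default.

Prediction. We will list all nanobody contacts, including the smallest. Each β2 subunit carries loop C, the lid of one GABA pocket, on the face opposite its (−) side. If the nanobody touches β2, that subunit's pocket is predicted to be at risk of being closed but empty. The other pocket should fill.

Samples. The principal control will be a matched preparation preincubated with GABA before nanobody is added. Concentrations will be identical and all incubation times recorded. This sample is our intended source of the fully occupied model.

Density. Both datasets will be refined without symmetry. Within each map, we will choose a contour giving strong GABA density at the uncontacted site and apply it to the contacted site. Surrounding side chains must be comparably resolved before a difference is accepted. Template ligands will be deleted before fitting.

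Conformation. Subunit tilt and loop C closure will be measured against agonist-bound and antagonist-bound references, preferably obtained with a silent binder. Backbone agreement will not count as evidence of occupancy.

Decision rule. A closed pocket that is empty only in the nanobody-first sample will support kinetic exclusion. Vacancy in both samples will prompt examination of competition, negative cooperativity and local resolution. Clear density at both sites will be modeled as two ligands.

Cross-checks and limits. We will measure nanobody binding with and without GABA, and current decay on washout, recognizing that positive coupling does not guarantee occupancy on the grid. Exclusion has little evidence behind it and is less likely if the nanobody dissociates quickly. Missing density will be reported as compatible with low occupancy.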